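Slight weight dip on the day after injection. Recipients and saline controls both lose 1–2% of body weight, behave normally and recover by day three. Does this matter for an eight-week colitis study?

No, this should not affect your study. A 1 to 2% dip is only about 0.2 to 0.5 g in an adult mouse, which is within normal daily variation. Because the saline controls do the same and all recover, it most likely reflects briefly reduced eating and drinking after handling and injection. Weight loss from transfer colitis usually begins around three to five weeks and is progressive, often with soft stools.

Carry on as planned, with a few habits that will keep the curves easy to interpret:

1. Keep the preinjection weight as your baseline, since using the day one low would slightly understate later loss. For future cohorts, averaging two or three preinjection weights gives a steadier figure.
2. Weigh at the same time of day on the same balance, once or twice weekly at first and more often when signs appear. Weigh before cage changes, which can cause similar dips.
3. Compare recipients with the saline group as well as their own baseline, because failure to gain can be the first sign in growing mice.

An individual mouse would need a closer look only if its early loss exceeded about 5%, continued beyond day three, or came with hunching or a swollen abdomen. What you describe just needs a line in the study record.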